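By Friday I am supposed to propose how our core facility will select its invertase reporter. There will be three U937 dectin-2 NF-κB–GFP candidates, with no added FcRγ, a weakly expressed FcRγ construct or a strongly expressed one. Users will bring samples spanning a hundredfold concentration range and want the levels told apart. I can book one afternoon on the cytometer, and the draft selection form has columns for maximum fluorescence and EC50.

Those two columns would steer me wrong. Extra FcRγ wins on both, yet it drives up resting fluorescence and noise, leaving these cells with roughly half their information about dose. The form needs a column for channel capacity, and that column should decide. Weaker expression is a sensible first thing to try against the baseline, though I can't assume it preserves capacity.

One afternoon is enough for ten invertase levels per candidate, counting the zero, and about 100,000 cells per series. I'll bin the GFP values, evaluate H(dose) + H(GFP) − H(dose, GFP) with H = −Σp log₂p, and maximize over how often each dose is used. Repeating this at several resampled sizes N lets me regress on 1/N and enter the intercept on the form. As a check on my code, shuffled data should score about zero.

I'll propose the line without added FcRγ as our default, to be replaced by the weak expresser only if that one scores more bits.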